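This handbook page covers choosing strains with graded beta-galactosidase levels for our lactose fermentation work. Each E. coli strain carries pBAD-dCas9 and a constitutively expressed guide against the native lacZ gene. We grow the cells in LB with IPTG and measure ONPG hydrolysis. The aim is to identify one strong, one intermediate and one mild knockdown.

1. Omit arabinose by default. The customary 0.2% may itself repress sugar-utilization genes, obscuring differences between guides, while pBAD leakage can supply ample dCas9.
2. Assay the no-guide strain with and without IPTG, because this defines your working range.
3. Pilot a few promising guides with IPTG alone. Leakage can give roughly 100-fold knockdown of gusA, but lacZ needs its own check.
4. If good guides approach background, continue without arabinose. If all are weak, titrate up from trace amounts, rejecting doses that lower no-guide activity, since matched controls cannot recover lost range.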